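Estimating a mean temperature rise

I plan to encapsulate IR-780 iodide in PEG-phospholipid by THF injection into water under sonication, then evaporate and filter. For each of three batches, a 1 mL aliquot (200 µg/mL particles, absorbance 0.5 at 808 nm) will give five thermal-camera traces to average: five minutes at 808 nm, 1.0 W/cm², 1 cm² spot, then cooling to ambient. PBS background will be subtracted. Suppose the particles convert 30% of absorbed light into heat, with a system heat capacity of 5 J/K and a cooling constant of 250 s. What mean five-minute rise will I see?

The straightforward heat balance gives about 7 K. An absorbance of 0.5 along the beam means that 68% of the 1 W is absorbed, producing 0.205 W of heat. The heat loss coefficient is 5/250 = 0.020 W/K, so the steady-state rise is 10.3 K. At 300 seconds you reach 70% of that, or 7.2 K.

That is the mean of five traces only if the absorbance survives 25 minutes of irradiation. IR-780 is a heptamethine cyanine that bleaches readily, partly by generating singlet oxygen that cleaves its own chain. A PEG-phospholipid coat may slow this, but it does not exclude oxygen.

Is the dose large enough to matter? Taking a rough extinction coefficient of 100,000 per molar per centimetre and a 1 cm path, the aliquot holds about 5 nmol of dye. It absorbs about 5 µmol of photons per second, so each molecule would be excited roughly 300,000 times in one trace. Even one destructive event per 100,000 excitations would remove most of the dye during the first run. Cooling does not restore it, and subtracting PBS does not correct for it. All three batches will fade similarly, so their means could agree well while all being too low.

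Bleaching therefore changes the answer. Expect the first trace to fall short of 7.2 K, perhaps peaking while the laser is still on, and later traces to sink towards background. The five-trace mean will be well below 7 K, plausibly around 1–3 K, although the exact value depends on a bleaching rate you need to measure.

Use a fresh aliquot for each replicate, check absorbance before and after, and estimate conversion efficiency from the initial heating slope, which should be about 0.04 K/s. Report repeated cycles individually as a photostability test.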